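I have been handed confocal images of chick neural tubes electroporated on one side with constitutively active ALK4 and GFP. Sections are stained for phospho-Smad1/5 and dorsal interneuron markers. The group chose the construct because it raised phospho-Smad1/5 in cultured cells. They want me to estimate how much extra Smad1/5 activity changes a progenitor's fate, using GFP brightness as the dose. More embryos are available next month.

First I must find out whether more GFP means more phospho-Smad1/5 or less. Dorsal progenitors already receive BMP from the roof plate, and their receptors share type II partners with ALK4. Abundant ALK4 could occupy those partners while adding little phosphorylation itself, since it prefers Smad2/3. Unstimulated cultures would hide that loss. My supposed dose axis could therefore run backward dorsally and forward elsewhere.

I will treat each measurement as surviving BMP signal plus direct ALK4 output. After mapping GFP, I will compare expressing cells with the opposite side at the same dorsoventral position. The bright dorsal region will reveal losses, and the dim intermediate region will reveal gains. Normal staining on the opposite side will rule out a failed stain.

Next month's priority is ALK4 plus ACVR2A, alongside each alone. If ALK4 lowers the signal and the partner restores it or overshoots, while doing little alone, that supports titration. I will call it probable at best, because the evidence for this mechanism is indirect and extra partner might just boost ALK4. BMP type I receptor knockdown will give me a reference for loss.

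Separately, I will request Smad2/3 depletion with and without ALK4. It must remove the proteins, since inactive versions might still compete. If signal appears only with ALK4 and survives BMP receptor knockdown, direct phosphorylation is likely.

Only then will I fit fate against measured phospho-Smad1/5, accounting for position and analyzing each stage separately. If the construct lowers the signal, these images cannot give a threshold for extra activity. Even if it raises it, Smad2/3 could affect fate, so I will check any threshold with an activated BMP receptor. Any claim about ALK4's normal role will also need a loss-of-function experiment.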